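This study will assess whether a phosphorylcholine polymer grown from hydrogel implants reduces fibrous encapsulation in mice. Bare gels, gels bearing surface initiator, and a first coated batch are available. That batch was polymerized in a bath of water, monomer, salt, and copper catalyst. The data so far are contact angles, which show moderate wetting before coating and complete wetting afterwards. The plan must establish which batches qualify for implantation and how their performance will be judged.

The bath contained no free initiator, so the complete wetting may signal overgrowth. Unrestricted brushes can become micrometres thick, roughen the gel, and cause far more fibrosis than no coating. Batches will therefore qualify on chain length and smoothness.

1. We will target about ten repeat units, using degree of polymerization ≈ conversion × [monomer]/[free initiator]. This is the most consequential choice in the preparation.
2. Initiator-bearing gels will be placed in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate as sacrificial initiator, 10 mM NaBr, and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. The nominal catalyst loading of 50 mM is unusually high, so we will pilot lower amounts and assay residual copper.
3. The mixture will be sparged with argon for at least 30 minutes and irradiated at 365 nm for 20 hours. The gels will then be washed thoroughly.
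4. Conversion will be calculated from the decline in vinyl NMR signal relative to an internal standard and used to estimate chain length. Surface phosphorus will establish that grafting occurred. An almost unchanged contact angle and no distinct layer in electron microscope cross-sections are expected.
5. All batches, including the existing one, will undergo optical profilometry with the same settings as bare gels. The goal is about 1.5 µm RMS, and no more than the bare value. Any batch that is severalfold rougher will be remade with more free initiator.
6. Qualifying gels and bare controls will be implanted and compared for capsule frequency, capsule thickness, and collagen per area. Neither wetting nor protein adsorption will substitute for these endpoints, since neither predicts them reliably.

The rationale rests on one mouse strain, site, and duration, and roughness is only the probable cause. Our conclusions will not extend to intermediate thicknesses, crosslinked coatings, or thick layers that remain smooth.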